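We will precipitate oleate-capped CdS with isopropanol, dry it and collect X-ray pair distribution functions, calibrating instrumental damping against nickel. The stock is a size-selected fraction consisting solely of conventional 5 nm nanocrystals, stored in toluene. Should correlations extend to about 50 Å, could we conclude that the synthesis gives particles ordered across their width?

Most reviewers would ask whether the instrument sets that limit, but the nickel calibration covers this.

Washing before measuring raises another question, because handling can remake an unstable compound, as supplementary iron probably rearranges an enzyme's peroxide product. Oleate-capped CdS magic-size clusters can partly become dots during purification, faking long-range order. Results differ between labs, so people making cluster powders should start with phenylacetate, check spectra across the workup, and control temperature, which switches the isomer.

That conversion requires clusters, however, and your fraction contains none. Its particles are full-sized dots before any washing, and they have no cluster isomer to lose. Keep the oleate, precipitate and dry as proposed, and read correlations reaching 50 Å as order spanning the particle.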